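When does one event mean one unit? Physiologists often treat each tiny spontaneous signal at a synapse as the release of one transmitter vesicle. In hyperexcitable flies, several vesicles probably discharge together, making the assumed unit too large and calculated vesicle numbers too small. Unrecognised groups generally lead to undercounting.

**Worked case**

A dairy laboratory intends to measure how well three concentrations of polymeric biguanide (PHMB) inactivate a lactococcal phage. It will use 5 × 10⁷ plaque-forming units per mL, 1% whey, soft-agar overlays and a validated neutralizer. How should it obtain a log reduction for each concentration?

Here too, events stand in for units, with plaques as the signals and phages as the vesicles. PHMB can aggregate phages without destroying them, so several survivors produce one plaque and inactivation reads high, even when neutralization is complete.

The physiologist can switch to stimulated responses, lowering calcium until most stimuli fail and the rest mostly release one vesicle. No treatment has been validated for separating these phages, so the laboratory must look for warning signs. At each concentration, it should run three trials, sample at 0, 2, 10, 20 and 30 minutes, and plate serial tenfold dilutions. Of 220 plaques on two adjacent, equally plated dilutions, about 20 should lie on the weaker. Repeated large departures, or rebounds over time beyond a water control's variation, make inactivation unquantifiable. Consistent counts justify log₁₀(control titer ÷ treated titer), labelled as a reduction in plaque-forming units because stable aggregates could still escape notice.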